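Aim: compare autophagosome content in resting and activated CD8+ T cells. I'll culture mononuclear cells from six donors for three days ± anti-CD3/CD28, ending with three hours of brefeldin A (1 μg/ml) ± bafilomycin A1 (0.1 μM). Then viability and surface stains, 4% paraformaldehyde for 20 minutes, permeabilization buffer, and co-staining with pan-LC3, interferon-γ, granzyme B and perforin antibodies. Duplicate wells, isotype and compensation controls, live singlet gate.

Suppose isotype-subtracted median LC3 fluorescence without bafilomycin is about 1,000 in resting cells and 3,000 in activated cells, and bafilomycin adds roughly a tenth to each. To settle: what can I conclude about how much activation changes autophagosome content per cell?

If your threefold difference proved misleading despite clean controls, the likeliest culprit would be fixing before permeabilizing. Paraformaldehyde traps soluble LC3-I alongside membrane-bound LC3-II, and your antibody detects both. The isotype cannot reveal this, because binding to LC3-I is specific.

That pool could readily explain the whole difference. After three days of activation, T cells have several times their resting volume, so the same cytosolic LC3 concentration could triple the signal without any extra autophagosomes. The small bafilomycin response fits a signal dominated by LC3-I, although slow turnover would look similar. Brefeldin A could also alter autophagic traffic, but omitting it would not fix this measurement problem. The increments of roughly 100 and 300 units hint at turnover, but do not measure the starting autophagosome pool.

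You can conclude that activated cells contain about three times as much detectable total LC3, while their autophagosome content could be higher, unchanged or lower. To measure it, briefly extract cells with about 0.05% saponin before fixation to release LC3-I, with and without bafilomycin, and check that extraction works in both populations. Confirm by counting LC3 puncta or blotting LC3-II from equal numbers of sorted cells, and stain the effector proteins in parallel wells.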